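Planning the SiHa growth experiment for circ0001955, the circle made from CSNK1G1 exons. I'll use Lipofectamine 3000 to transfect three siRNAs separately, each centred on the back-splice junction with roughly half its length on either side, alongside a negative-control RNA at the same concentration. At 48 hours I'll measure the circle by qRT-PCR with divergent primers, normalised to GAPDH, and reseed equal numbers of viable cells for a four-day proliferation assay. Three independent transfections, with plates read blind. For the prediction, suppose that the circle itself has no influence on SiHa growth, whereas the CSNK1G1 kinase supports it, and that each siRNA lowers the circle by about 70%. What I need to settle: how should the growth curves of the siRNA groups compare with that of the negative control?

Since the circle is assumed to have no influence, any growth difference must come from something else that distinguishes the siRNAs from the control. Lipid exposure, RNA dose and handling are matched, and reseeding equal viable numbers removes most early differences in survival.

The main candidate is loss of linear CSNK1G1 messenger RNA, which shares the circle's exons. However, the two halves of each target are adjacent only in the circle. The linear transcript offers about ten contiguous matching bases, too few for efficient Argonaute cleavage. Seed pairing remains possible, but such sites within coding sequence usually repress weakly, whereas slower growth would require a substantial fall in kinase. Destroying circles that have already been spliced does not deplete the messenger either.

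Seed effects on unrelated genes would not cancel against the control, since its sequence differs. These could shift an individual curve, but shifting the target along the junction changes the seed, so a large effect common to all three is unlikely.

All three growth curves should therefore essentially overlap the negative control over the four days, despite 70% knockdown of the circle. Linear CSNK1G1 should remain near control levels, which linear-specific primers can confirm in the same RNA.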